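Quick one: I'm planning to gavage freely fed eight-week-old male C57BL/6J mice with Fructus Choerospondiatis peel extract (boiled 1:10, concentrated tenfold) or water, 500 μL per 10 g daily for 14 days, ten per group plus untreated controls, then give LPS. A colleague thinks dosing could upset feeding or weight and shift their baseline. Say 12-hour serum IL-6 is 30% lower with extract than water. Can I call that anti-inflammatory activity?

I'll convert the dose first. At 500 μL per 10 g, a 25 g mouse receives 1.25 mL, or 50 mL/kg. That is five times the usual 10 mL/kg and well above the roughly 0.4–0.5 mL its stomach comfortably holds, even before allowing for food. I'd expect distension, with a real risk of reflux and aspiration.

Does the water group cancel that? It matches the volume, but water leaves the stomach and is absorbed quickly. Boiling at 1:10 and concentrating tenfold gives about 1 g of peel equivalent per mL, or 50 g/kg daily. If roughly 10–20% dissolves, each mouse gets 125–250 mg of acidic, tannin-rich solids against a daily food intake of about 3–4 g. That load could well slow gastric emptying, irritate the gut and suppress feeding in the extract group alone.

Would that be enough? Reduced intake and sustained stress can both alter the LPS response, and gut injury could add some endotoxin tolerance. A 30% change is modest for IL-6, especially at 12 hours, when it is well down from its early peak. Untreated controls would reveal the effect of water gavage, but not this extra burden.

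So I wouldn't call it anti-inflammatory activity yet. The colleague's concern is realistic, and the result would show only that this regimen lowered IL-6 at that time. I'd cut the volume to 10 mL/kg or less without concentrating further, establish a tolerated dose, and track weight and food and water intake, adding pair-fed controls if intake falls. A reduction that persists in normally feeding mice, ideally also at 2–4 hours, would support the claim.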